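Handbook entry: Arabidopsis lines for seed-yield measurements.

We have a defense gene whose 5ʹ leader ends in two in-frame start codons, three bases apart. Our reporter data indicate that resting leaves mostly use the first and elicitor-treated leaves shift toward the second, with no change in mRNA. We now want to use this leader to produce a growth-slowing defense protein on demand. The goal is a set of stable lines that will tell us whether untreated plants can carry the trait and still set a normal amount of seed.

The yield result depends on how little protein the plants make at rest. Shifting the frame turns the first start into a decoy, but ribosomes that scan past it still make the payload. Any resulting yield loss could be mistaken for an unavoidable cost of the trait. Steps 2 and 3 address this, and you should do both, because either alone can leave a leak.

1. Clone the entire leader, since short fragments near the starts may not switch. Begin the payload at the second start, omitting the native coding region.
2. Put a strong plant Kozak context directly before the first start, adenine-rich with a purine at −3. This captures more resting ribosomes, and elicited bypass can survive it.
3. Add 15 nucleotides between the starts, such as five histidine codons, to suppress the remaining leak.
4. Add one further base. The gap becomes 3 + 15 + 1 = 19, which is not divisible by three, so the decoy is out of frame.
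5. Check that the junction adds no start codon and that the decoy frame has no stop before the payload, which could permit reinitiation.
6. Test mock and elicited tissue beside frameshift-only, context-only and spacer-only versions. Include in-frame counterparts to show that each can be expressed.
7. Measure background by immunoblot or luciferase, because microscopy can miss it. Confirm that protein rises while mRNA does not.
8. If leak remains or induction is poor, change the spacer in steps of three and adjust the context.
9. Verify the resting state in stable lines before weighing seed, since agroinfiltration may itself trigger immunity.

This recipe rests on largely qualitative evidence from one leader, so 15 nucleotides is only a starting point. If your leader depends on upstream open reading frames or downstream hairpins, preserve them and allow that the recipe may not transfer.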